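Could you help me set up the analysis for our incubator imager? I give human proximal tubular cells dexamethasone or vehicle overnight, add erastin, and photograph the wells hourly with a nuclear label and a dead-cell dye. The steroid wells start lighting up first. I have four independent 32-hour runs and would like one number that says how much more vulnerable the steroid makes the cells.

The usual summary is time to half-maximal death or area under the curve, but either can conceal curves that cross. Your steroid wells may start dying first and still have more survivors later. Dexamethasone drains glutathione, yet through its receptor it also induces ferritin, which appears to withhold the iron that lipid peroxidation needs.

Keep the time axis. For every run and frame, divide the live fraction with steroid plus erastin by the live fraction with vehicle plus erastin. Values under 1 mean sensitization, and values over 1 mean protection. Test the treatment-by-time interaction in a model that accounts for repeated imaging, and report a reversal only if the ratio lies convincingly on opposite sides of 1. Inspect the images wherever dead counts drop, since detached cells can mimic protection.

In sister plates, measure glutathione, ferritin heavy chain and labile iron early and late, including wells given steroid alone. Verify any late benefit by LDH release. The evidence for crossing comes from one line, and iron's role is correlative, so see whether ferritin knockdown removes the benefit in yours.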